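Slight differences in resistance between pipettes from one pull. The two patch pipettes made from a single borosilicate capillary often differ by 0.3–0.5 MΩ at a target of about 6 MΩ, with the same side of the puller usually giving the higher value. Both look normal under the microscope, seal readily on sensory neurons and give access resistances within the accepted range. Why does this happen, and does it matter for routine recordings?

This is normal and doesn't matter for routine recordings. The two halves of a capillary rarely experience exactly the same heating and pull, so one tip ends up slightly narrower. A consistent side bias usually reflects a small asymmetry in filament position or shape, cooling airflow or the movement of the puller bars. On a vertical puller, the upper and lower halves also heat differently.

Your difference is only 5–8% of the target resistance, which corresponds to a change in tip diameter too small to see under a light microscope. Access resistance after break-in will vary much more than that from cell to cell, and it is the value that affects your recordings.

Use both pipettes and leave the program alone. Keep noting pipette and access resistance, and apply your usual acceptance criteria. If you compare treatments, just avoid always assigning the same side to the same group.

The puller only needs attention if the gap grows to well over 1 MΩ, the tips look different, or one side stops sealing well. In that case, check that the glass is centred in the filament, the filament is undistorted and both clamps grip evenly. Then rerun the ramp test, if your puller has one, before adjusting the heat.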